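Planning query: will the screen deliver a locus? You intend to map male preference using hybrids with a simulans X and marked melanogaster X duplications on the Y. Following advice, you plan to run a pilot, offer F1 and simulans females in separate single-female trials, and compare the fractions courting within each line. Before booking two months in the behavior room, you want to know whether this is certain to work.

A hurried reading would call the first reversed line a locus, or call a quiet line negative. Your design can expose shifts that pure-species females miss, since shifted males can still reject melanogaster females. It does not guarantee a mapped region. Work through these checkpoints.

1. Pilot the targets. Begin with F1 females from melanogaster LHM × simulans Lhr. Test duplication-free males and a few carrier lines with LHM, F1 and simulans females on the same days. The pattern is known for one marked panel in single-female assays, so repeat this check for other strains, duplications or choice tests.

2. Act on the pilot. If melanogaster females receive appreciable courtship, keep them. If neither melanogaster nor F1 females receive any, you may simply have sampled no shifted line, so broaden the pilot. Switch to F1 females when they receive some courtship and melanogaster females receive almost none.

3. Validate the substitution. Hybrids carrying the whole melanogaster X should favor F1 over simulans females. Duplication-free hybrids with a simulans X should rank them the other way. This shows that the assay tracks the species difference.

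4. Give every line both targets. Look for a higher fraction courting F1 than simulans females within a line, and correct for multiple tests. Avoid calling hits from a drop against duplication-free males. Carriers average less than half their courtship frequency toward simulans females, and differ in eye marker, Y chromosome and background as well as the duplication.

5. Test independent, overlapping segments. Until they agree, the reversal is a property of the line and could come from its stock background. Even a nearly identical segment can fail to give a clear reversal. Because sparse courtship reduces power, record that outcome as unresolved.

Book the pilot now, and commit the two months once the pilot and control males support your choice of females.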